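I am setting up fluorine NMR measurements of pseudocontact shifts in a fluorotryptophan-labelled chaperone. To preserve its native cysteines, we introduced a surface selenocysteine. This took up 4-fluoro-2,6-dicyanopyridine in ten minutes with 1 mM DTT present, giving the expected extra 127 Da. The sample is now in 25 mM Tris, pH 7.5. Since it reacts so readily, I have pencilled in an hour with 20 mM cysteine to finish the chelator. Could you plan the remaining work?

Your ten-minute attachment reflects the reactivity of selenium, and does not predict how quickly the nitriles will condense. That second reaction is slow and salt-dependent. An hour with 20 mM cysteine in plain Tris will probably achieve little, and even with salt, concentrations below 100 mM tend to give a single addition.

Transfer the chaperone into 50 mM Tris-HCl with 300 mM NaCl. Make the final mixture 50 µM protein, **300 mM NaCl, 0.5 M cysteine**, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5, and allow half an hour at 25 °C.

Look for another 208 Da on your present mass. An increase of 104 Da means one nitrile remains, so verify the salt and cysteine concentrations. How strongly salt helps may differ for your protein, which you can check with timed aliquots at several concentrations.

After full conversion, exchange into NMR buffer. Include 6850 M⁻¹ cm⁻¹ for the tag when quantifying at 280 nm, then titrate to roughly 0.6 lanthanoid ions per tag.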